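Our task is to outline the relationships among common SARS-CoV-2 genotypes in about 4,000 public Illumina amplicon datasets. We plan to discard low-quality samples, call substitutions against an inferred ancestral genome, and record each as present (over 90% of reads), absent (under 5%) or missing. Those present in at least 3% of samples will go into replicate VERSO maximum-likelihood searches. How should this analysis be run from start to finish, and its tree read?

VERSO orders mutations by assuming that each arises once and is inherited, while allowing for erroneous and missing calls. Near-fixed substitutions suit that model. The 3% threshold requires about 120 samples, so it removes rare branches, but those are unnecessary for an outline of common genotypes.

First, remove duplicate datasets, trim adapters and low-quality bases, align the reads and clip primer sequences. Discard samples with poor coverage or evidence of mixture, and mask known error-prone sites. Call substitutions against the ancestral genome, requiring adequate depth for both presence and absence, so that amplicon dropouts and intermediate frequencies become missing values. Apply the prevalence filter and build the sample-by-mutation matrix.

Next, run VERSO from several random starts over a small grid of plausible error rates. Check that the best searches reach similar likelihoods and topologies, and root the best tree on the ancestral genotype. Compare its predicted genotypes with the calls. A substitution that conflicts in many samples may have arisen repeatedly, so rerun without it. Leave branches unresolved where equally good trees disagree, and keep mutations that always occur together grouped.

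Read the final tree outward from the root as the order in which common substitutions accumulated. Samples at one node share a genotype at the retained sites, and branches sharing mutations share ancestry. The result is an outline of the major lineages and how they nest, without implying dates or direct transmission.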